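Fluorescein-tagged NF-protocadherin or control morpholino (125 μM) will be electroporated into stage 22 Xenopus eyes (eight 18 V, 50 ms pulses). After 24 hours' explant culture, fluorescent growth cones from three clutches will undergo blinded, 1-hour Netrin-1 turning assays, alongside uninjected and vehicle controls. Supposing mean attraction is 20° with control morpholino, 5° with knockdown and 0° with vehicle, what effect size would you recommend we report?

Your turning angle reflects how a growth cone both senses the gradient and advances through it. If NF-protocadherin played no part, knockdown cones should turn about 20°, like the control morpholino group. I take vehicle to mean a pipette without Netrin-1, so its 0° shows that flow alone does not steer them.

The pulses could conceivably alter excitability and hence steering. However, membranes reseal long before your assay, and these growth cones form afterwards. Both morpholino groups also receive the same pulses, fluorescein and illumination, so these cannot readily produce a 15° gap. The controls' clear attraction argues against serious damage, and the uninjected group will reveal any residual shift.

Reduced adhesion could also lower the angle by stalling growth. That would require substantially poorer extension in the knockdown, which your traces will show directly. Apply the same minimum extension criterion to all groups and report growth rates and exclusions. With comparable extension, this explanation falls away.

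I would report a 15° reduction in mean attraction, from 20° with control morpholino to 5° with knockdown, with a 95% confidence interval that accounts for clutch. You can add that this is roughly a 75% loss of the response above vehicle, but keep degrees as the main measure because the ratio is less stable. Describe attraction as strongly reduced, since these means alone cannot establish whether the remaining 5° differs from zero.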